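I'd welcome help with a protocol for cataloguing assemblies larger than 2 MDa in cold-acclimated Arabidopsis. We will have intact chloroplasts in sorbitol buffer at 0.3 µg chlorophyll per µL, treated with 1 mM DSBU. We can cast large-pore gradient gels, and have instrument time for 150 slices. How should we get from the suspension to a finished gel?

Your choice turns on the fact that the proteins will already be tethered in place. Tethering in a crowded structure probably joins complexes to one another as well as internally, and a treatment gentle enough for untreated material may then release very little.

With DSBU as the tether, chloroplasts yield poorly to digitonin, while dodecyl maltoside frees mainly species under 2 MDa. Either would leave your catalogue short of the very things you want.

Since covalent bonds now support the assemblies, extract in 1% SDS. Add one volume of 2% SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA. After 20 minutes at room temperature, spin for two minutes at 20,000 × g. Load 20 µg chlorophyll equivalents without Coomassie, and replace the dye in the cathode buffer with 0.1% SDS. Ramp to 100 V over 45 minutes, then to 460 V over 18 hours.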